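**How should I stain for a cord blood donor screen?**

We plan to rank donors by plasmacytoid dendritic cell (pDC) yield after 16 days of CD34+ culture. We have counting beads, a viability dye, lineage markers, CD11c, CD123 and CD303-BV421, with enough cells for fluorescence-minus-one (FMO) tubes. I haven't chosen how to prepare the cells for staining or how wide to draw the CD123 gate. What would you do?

**Best answer**

Dead cells are the usual worry in a long culture, but your viability dye will exclude them.

I'd think harder about having a negative control in which the test material is simply missing. Such a comparison lumps the property you care about together with everything that similar stuff would do. Fruit flies, for example, visit plain agar far more than water, so a bait can beat a water blank without having any attractive ingredient.

Your FMO is the water. It shows fluorescence without CD303 antibody, but says nothing about cells that grab antibodies indiscriminately. Those would raise your yields, possibly severalfold, and could put the wrong donor first.

In this system the cells to watch are the CD123-intermediate ones. Their apparent CD303 can be mostly nonspecific, probably owing to the Fc receptor CD64, and a conventional Fc block can leave it untouched.

Prepare cells in 50 µL containing purified human IgG and a commercial blocker such as TruStain FcX. Try 2.5 µL of each, titrating the IgG because stocks vary. After 15 minutes at room temperature, add antibodies directly. On a split sample, confirm that intermediate-cell staining nearly disappears while CD123-high staining holds. Then rank donors using only CD123-high cells that remain CD303-positive.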